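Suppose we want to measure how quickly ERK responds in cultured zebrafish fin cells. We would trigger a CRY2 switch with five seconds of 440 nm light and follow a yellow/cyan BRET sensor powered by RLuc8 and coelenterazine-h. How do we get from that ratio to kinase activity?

The ratio is R = yellow/cyan, so anything that preferentially lowers cyan resembles activation. In HeLa cells, this illumination does so without CRY2, and luminescence recovers within two minutes. My own suspicion is that light-excited substrate disturbs the luciferase. Fin cells could behave similarly, so attributing R to ERK requires a pulse that cannot move R alone. Try 100 ms at 490 nm and 55 µW/cm², excluding 440 nm. Record CRY2-free fin cells with sensor and substrate before and for three minutes after it. Adopt that pulse if their R holds steady and CRY2 still activates in companion cells.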